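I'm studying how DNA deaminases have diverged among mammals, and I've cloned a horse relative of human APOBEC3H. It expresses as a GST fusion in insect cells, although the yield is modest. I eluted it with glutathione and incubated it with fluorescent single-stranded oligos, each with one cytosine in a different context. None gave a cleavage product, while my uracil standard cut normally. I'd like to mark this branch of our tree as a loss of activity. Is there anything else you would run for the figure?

Please test it on freshly washed glutathione beads before marking that branch. Human APOBEC3H haplotype I, made as a GST fusion in insect cells, can be active on resin yet appear completely inactive after elution. That is an unquantified observation from one construct, and your horse protein may behave differently. Still, your eluate alone cannot distinguish an evolutionary loss from one that happened at the bench.

Start new preparations of your protein and a mutant lacking its catalytic glutamate, equivalent to human E56A. Plan to reach the incubation without a pause, as the human fusion weakens at 4°C even when bound. Rinse the loaded beads in cold PBS with 250 mM NaCl, including 1% Triton X-100 initially and omitting it afterwards.

Elute one portion for comparison. Suspend the rest at 50% in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT, treating these as starting conditions. With a wide-bore tip, promptly deliver 18 µL of freshly mixed slurry per tube and add 2 µL of a 1 µM oligo. Keep all your contexts, since the horse enzyme's preference may differ. Set up the eluate at the same protein input, verified by gel staining.

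Shake for two hours at 37°C and collect the supernatants. Apply uracil DNA glycosylase, follow with alkali, and separate the DNA on a denaturing gel. Subtract background and express product as a fraction of product plus intact substrate. The mutant and a reaction without glycosylase should show no cleavage. This time, incubate your uracil standard with beads to check recovery too.

If only the bound protein works, score it as active and suspect elution. You can describe rough context preferences, but avoid deriving kinetic constants. If both forms fail, try more beads and a parallel RNase A treatment before reporting that no activity was detected under these conditions.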